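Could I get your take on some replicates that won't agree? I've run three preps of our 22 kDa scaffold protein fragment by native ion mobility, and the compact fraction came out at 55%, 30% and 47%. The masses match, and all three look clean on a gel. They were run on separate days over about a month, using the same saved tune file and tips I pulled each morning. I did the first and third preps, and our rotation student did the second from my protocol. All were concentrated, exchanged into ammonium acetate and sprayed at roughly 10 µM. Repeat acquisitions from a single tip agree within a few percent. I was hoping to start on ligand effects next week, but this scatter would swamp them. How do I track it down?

My first suspect is the buffer exchange, with tip differences close behind. Residual salt and ionic strength can shift a flexible protein's compact fraction substantially without changing its mass or gel. If your fragment is disordered with oppositely charged regions, leftover NaCl or simply stronger ammonium acetate can screen their attraction and open it up. Your repeats only show that one tip is stable, and prep, operator and day all changed together, so the 30% can't yet be blamed on the student.

1. Start with the existing spectra. Heavier sodium adduction in the second prep points to incomplete exchange, though clean peaks don't rule out stronger ammonium acetate. A shifted charge distribution suggests solution or tip differences, whereas unfolding within the same low charge state suggests source activation. Reprocess everything with identical integration windows, weighting all charge states by their intensity.
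2. Spray all three preps on one day, with three tips each, in shuffled order. If the differences persist, it's the samples. If tips disagree as much as preps, it's the spray. If everything agrees, suspect daily conditions. Without leftovers, split a fresh prep and each exchange half.
3. If it's the samples, re-exchange all three side by side through two spin columns into one fresh batch of ammonium acetate, checking pH and protein concentration afterwards. Convergence implicates the exchange. Walk through the protocol together, comparing buffer strength, number of rounds, final concentration and time spent thawed. If they still differ, check for aggregation by size exclusion.
4. If it's the tips, fix the puller program, opening size and distance from the inlet, and use the lowest stable spray voltage.
5. If it's the day, log source pressure, temperature and mobility gas readbacks, which a tune file doesn't guarantee. Run native cytochrome c each morning to catch unwanted activation.

This should take about a day, so next week is realistic. For the ligand work, freeze one prep as single-use aliquots and bracket each ligand sample with ligand-free runs, matching any DMSO and added salt. Even if the absolute fraction still wanders, those paired differences should be usable once they exceed your measured tip-to-tip scatter.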